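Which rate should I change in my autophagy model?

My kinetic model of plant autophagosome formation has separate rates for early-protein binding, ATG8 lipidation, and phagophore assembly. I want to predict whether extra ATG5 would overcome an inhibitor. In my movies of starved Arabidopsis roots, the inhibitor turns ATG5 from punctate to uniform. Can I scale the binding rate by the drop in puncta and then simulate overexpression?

Measure membrane-associated ATG5 and lipidated ATG8 before changing any rate. Your movies miss protein bound in small, dim clusters, so the bound pool could be growing while you model it as shrinking. That could produce a spurious prediction of rescue.

Treat roots exactly as filmed, including uninduced and induced vehicle controls. Homogenize cold in detergent-free sucrose buffer, clear twice at 1,600 × g for 15 minutes, save lysate, and centrifuge at 137,000 × g for 20 minutes. Blot each fraction for ATG12–ATG5, ATG18, PIP2;7 (membrane) and UGPase (soluble). Compute R = treated pellet target/PIP2;7 divided by the corresponding vehicle ratio.

Also quantify ATG8–PE at about 30 minutes on a 13%, 6 M urea gel beside an atg5 null. Sampling over time with and without concanamycin A helps disentangle formation and removal.

Low R with constant totals justifies slower binding or faster release. Steady or elevated R with less ATG8–PE points beyond binding, at or before lipidation. If neither declines, try reducing assembly. Treat R as bulk association, since it includes other membranes and possibly aggregates, which flotation can check.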